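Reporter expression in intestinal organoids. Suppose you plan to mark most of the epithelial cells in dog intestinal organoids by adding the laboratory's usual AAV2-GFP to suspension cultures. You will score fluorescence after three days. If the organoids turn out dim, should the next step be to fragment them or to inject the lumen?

Check the serotype before doing either. Dimness looks like an access problem, but a vector can fail on fully exposed cells. In epithelial monolayers grown from human stem-cell-derived kidney organoids, AAV2 labels only about a tenth of cells at a dose where AAV6 labels nearly all. Intact kidney organoids show the same ordering. Dog intestine could have other preferences, which a small test will reveal.

1. Obtain AAV2 and AAV6 with an identical GFP cassette.

2. Add each to a few wells at the same dose, for example 100,000 vector genomes per cell. Keep untransduced wells for background.

3. Leave the delivery method unchanged, and examine fluorescence and organoid health at 72 hours and about a week.

4. Section and co-stain to count labelled epithelial cells, since overall glow can conceal negative ones.

This takes about a week, whereas perfecting injections with an unsuitable vector can consume many. Adopt AAV6 if it clearly marks more of the epithelium and the organoids stay healthy, and postpone fragmentation and injection until you have that answer.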